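Anyone imaging single cells would assume that sparse plating merely makes them easier to outline. Yet mouse heart fibroblasts kept sparse for days release less calcium when given angiotensin II, for unknown reasons. What I take from this is that a convenient growth condition can alter a later response.

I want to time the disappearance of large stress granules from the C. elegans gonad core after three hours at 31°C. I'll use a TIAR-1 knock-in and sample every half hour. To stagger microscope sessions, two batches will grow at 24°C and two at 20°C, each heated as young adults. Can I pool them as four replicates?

These batches share a stimulus but differ in their past, which an identical stimulus won't erase. I'm choosing temperature for convenience, just as the imager chooses density. My faster batches would start with almost no large granules, and pooling could make a failure to assemble look like rapid clearance.

Growth at 24°C nearly eliminates large core granules, perhaps by acclimation, while oocytes go on forming theirs. I would have only two usable replicates. Instead I'll keep all four at 20°C from hatching and stagger the days on which I plate L1s. Each batch gets heated 18–20 hours after mid-L4, and should show large core granules in about 85% of animals or more at time zero.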